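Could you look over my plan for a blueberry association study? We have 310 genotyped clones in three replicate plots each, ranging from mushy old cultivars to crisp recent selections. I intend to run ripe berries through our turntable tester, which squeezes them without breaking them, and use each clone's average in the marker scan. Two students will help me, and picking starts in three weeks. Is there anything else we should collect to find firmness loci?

Each turntable reading arises as a whole berry resists the plate, so skin, flesh, diameter and water status may all contribute. An allele that toughens skin while softening flesh could barely register. In strawberry, trained hands can recover far more genetic signal than compression, although the evidence is narrow and this explanation is untested.

I would therefore add two main phenotypes and check them in blueberry.

1. Practice together until you agree on nine-point scales for skin, judged by rubbing, and flesh, judged by squeezing lightly.
2. On each harvest day, run the turntable first. Then log both scores, scorer and date for every berry.
3. Model each trait as clone + date + scorer + error, with clone fixed and date and scorer random. Scan the adjusted means, weighted by replication.
4. Calculate heritability as Vg/(Vg + Ve/3), using clone variance Vg and residual variance Ve.
5. Train genomic predictions on a random 80% of clones and correlate them with the remaining means, repeating about 100 times.

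Keep both scores unless the turntable equals them in steps 4 and 5.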